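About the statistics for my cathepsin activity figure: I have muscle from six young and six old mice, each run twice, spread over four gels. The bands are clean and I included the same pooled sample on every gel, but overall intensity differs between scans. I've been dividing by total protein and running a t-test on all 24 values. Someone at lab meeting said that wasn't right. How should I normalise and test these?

Your colleague is right. The two runs of each mouse are technical replicates, so you have six values per group, and testing all 24 overstates your certainty. Total protein corrects for loading, while your pooled sample can correct for the differences between scans.

- Measure background-subtracted bands on the original, unsaturated scans, and divide each by its lane's total protein signal.
- Divide that value by the equally normalised pool on the same gel.
- Average the two runs to give one value per mouse.
- Take log2 of those values, since intensity errors tend to be proportional, and compare six young with six old using a two-sided Welch's t-test.

Plot all twelve mice and report the fold change with its 95% confidence interval, back-transformed from the log scale. If you test several bands separately, apply a Holm correction.

Check that each gel contains both ages. If so, a mixed model on the log values, with age and gel as fixed effects and mouse as a random effect, is a good alternative, particularly if a pool lane looks unreliable. If young and old were on separate gels, the comparison rests entirely on the pool, and I'd rerun them with three of each per gel.

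For the legend, you could write "n = 6 mice per group, each the mean of two technical replicates".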